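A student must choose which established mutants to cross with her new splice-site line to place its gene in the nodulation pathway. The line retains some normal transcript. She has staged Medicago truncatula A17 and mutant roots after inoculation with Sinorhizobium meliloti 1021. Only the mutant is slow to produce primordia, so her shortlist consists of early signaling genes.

That shortlist could commit months of crossing to the wrong stage. To see why, write the mean time to reach a stage as

T = B + A + S + I.

Here B is wild-type timing with a highly compatible strain, and A is the allele's delay with that strain. S is the delay that a poorer strain causes in wild type, and I is any extra delay when mutant and poorer strain meet.

With 1021, a suboptimal partner, subtracting wild type from mutant leaves A + I. Punctual controls show only that S is small. Replication sharpens the sum without separating its terms.

With the highly compatible S. medicae WSM419, the same subtraction leaves A. Therefore:

I = (mutant − wild type with 1021) − (mutant − wild type with WSM419).

She should grow all four combinations together at one inoculum density, recording primordia, white nodules and pink nodules around days 4, 10 and 18, and more often for precise timing. Evidence on the size of I is thin, so she must estimate it for her line. If I explains the early lag while poor maturation appears with both partners, her crosses should include later-acting genes.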